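Does everything consumed in a reaction become the product you wanted? With Sirt4, an enzyme that removes modifications from peptides, cofactor consumption is often taken as product formed. However, a hydroxymethylglutaryl peptide also makes it waste cofactor while leaving the peptide unchanged. Any readout shared by two outcomes can flatter the desired one.

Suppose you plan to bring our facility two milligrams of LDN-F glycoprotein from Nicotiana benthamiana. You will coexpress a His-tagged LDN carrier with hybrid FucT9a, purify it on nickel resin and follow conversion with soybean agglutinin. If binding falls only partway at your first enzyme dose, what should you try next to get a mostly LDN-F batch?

Raising the dose until binding vanishes treats lectin loss like that spent cofactor. The productive outcome is LDN-F, whose GalNAc is masked. The wasteful one is an antenna without GalNAc, equally invisible to the lectin. You could reach a blank blot and still be short of product.

We recommend changing enzymes. Even when FucT9a abolishes binding, it leaves limited LDN-F amid substantial fucosylated terminal GlcNAc. Schistosome FucTD or FucTE suppresses binding with mostly LDN-F and no detectable side product.

Because the balance may vary with your carrier, blot for LDN-F and send us the new preparation with a control lacking added fucosyltransferase. We will compare mass spectra of PNGase A-released glycans before and after β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion, checking for a resistant peak 203 Da below LDN-F.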